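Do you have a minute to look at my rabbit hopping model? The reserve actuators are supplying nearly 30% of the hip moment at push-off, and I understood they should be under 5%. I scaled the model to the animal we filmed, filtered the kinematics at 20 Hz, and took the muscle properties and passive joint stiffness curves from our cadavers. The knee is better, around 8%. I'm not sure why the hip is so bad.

My first suspect is the passive hip stiffness. If the cadaver curve rises too early in extension, the muscles must fight it at push-off. That happens when its zero angle differs from the model's, or when it was measured with muscles attached and the model counts their passive force again. Plot the passive moment beside the inverse dynamics moment, then rerun with the curve off. If the reserve collapses, realign the curve or remove the duplication. If neither applies, your rabbit may simply extend further than your cadavers did, so check how much they differ, shift the curve's onset by about that much, and report both runs.

If the reserve doesn't collapse, look at hip extensor activations at push-off. If they're near 1, the muscles are too weak in that pose. Check that normalized fiber lengths are roughly 0.7 to 1.3, since scaling can leave tendon slack lengths wrong, and that moment arms stay sensible in extension. Then check strength, because geometric scaling generally leaves maximum force unchanged. A specific tension of about 0.3 MPa is usual. Rigid tendons can also exaggerate fiber shortening speed, so try a solver with compliant tendons if you're using static optimization.

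If activations are well below 1, the reserves may simply be too cheap. Lower their optimal force to about 1% of peak joint moment, leaving the control bounds wide. Also check each axis separately, as a reserve mainly in adduction or rotation points to missing or misrouted muscles, often the deep rotators.

The other possibility is an inflated hip moment. Overlay the ground force vector on the skeleton, and check synchronization, center of pressure and the hip center. If both hind feet land on one plate, make sure each leg gets only its share. Your 20 Hz cutoff is reasonable, but filter the forces to match.

The 5% figure is a guideline, and I'd expect the knee to improve with the same fixes. If a reserve remains, rerun with strength raised by 25% and 50%, and report whether your conclusions change. Judge it against peak moment, since percentages balloon as the moment approaches zero near toe-off.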